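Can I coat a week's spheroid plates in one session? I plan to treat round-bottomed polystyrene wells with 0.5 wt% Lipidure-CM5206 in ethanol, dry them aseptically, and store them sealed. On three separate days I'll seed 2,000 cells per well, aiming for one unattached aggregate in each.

Best answer: Batching assumes that a film simply dried onto a surface will do its job, and that depends on the material beneath. On PDMS, this ethanol recipe can leave protein adsorption much as it was. Durable blocking there comes from 0.5 wt% in 1:9 (v/v) ethanol/chloroform, probably because the swollen rubber captures the chains.

Your wells, though, are polystyrene. Casting this polymer from ethanol onto that plastic is an established way to make low-attachment plates, and the dry coating keeps well. Chloroform would only attack the wells. Coat the whole batch from ethanol, let it dry fully, and open a plate on each seeding day.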